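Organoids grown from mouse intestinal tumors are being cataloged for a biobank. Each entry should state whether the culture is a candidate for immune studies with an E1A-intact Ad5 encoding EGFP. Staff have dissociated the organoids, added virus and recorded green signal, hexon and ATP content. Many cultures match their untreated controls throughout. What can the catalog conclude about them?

Consider what each signal requires. E1A needs entry and early expression. Detectable reporter, hexon and lysis each need further events that mouse cells may not support. Negative results therefore fit either failed entry or stalled infection, and stalled cells can still gain surface MHC I and CD80 and form responsive tumors.

It follows that E1A should decide the listing. Blot at 24 and 48 hours, using up to 1,000 PFU per cell, against mock, immediately washed and permissive human samples. List every culture making new E1A as a candidate. This extrapolates from one mouse line, so check each organoid's immune response directly.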